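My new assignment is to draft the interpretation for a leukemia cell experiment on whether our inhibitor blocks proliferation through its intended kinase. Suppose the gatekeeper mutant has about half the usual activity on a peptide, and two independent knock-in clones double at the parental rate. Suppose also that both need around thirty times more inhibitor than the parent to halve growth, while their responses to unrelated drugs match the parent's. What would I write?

A thirtyfold shift in both clones, confined to our inhibitor, is what matters here. The reduced enzyme activity would concern me if resistance were missing, as happens with malaria parasites carrying a resistant but weakened CDPK1. Then I could not simply read the result as off-target action. But sensitizing cells cannot produce strong, specific protection, so the standard interpretation applies. I would report the EC50 ratios and write that the inhibitor blocks proliferation through its intended kinase.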